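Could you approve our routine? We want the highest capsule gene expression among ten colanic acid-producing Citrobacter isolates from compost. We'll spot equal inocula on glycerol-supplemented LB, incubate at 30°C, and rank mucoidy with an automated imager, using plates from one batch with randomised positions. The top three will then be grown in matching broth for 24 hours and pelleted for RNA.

Most people would query uneven plate moisture, but a single batch with randomised positions deals with that.

My concern is that your shortlist depends on a consequence that expression needn't produce. A filter like that removes true positives along with the negatives. Reporter cells, for example, can miss seeds of protein aggregation in brain extracts, possibly because the aggregates must also outpace cell division.

Your imager probably needs polymer to spread away from cells, so the best isolate might never reach RNA extraction.

In E. coli K-12, mucoidy can mainly reflect shedding, and a less mucoid strain may have much higher expression. That is only a suspicion for Citrobacter, but it means you shouldn't shortlist from plates. Run wza RT-qPCR on all ten, normalised to 16S rRNA, and see whether the orders agree. Cells with anchored capsule may also resist pelleting, so first spin 1 ml at 3,300 × g for 10 minutes. Wherever the supernatant remains cloudy, keep those cells for extraction too.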